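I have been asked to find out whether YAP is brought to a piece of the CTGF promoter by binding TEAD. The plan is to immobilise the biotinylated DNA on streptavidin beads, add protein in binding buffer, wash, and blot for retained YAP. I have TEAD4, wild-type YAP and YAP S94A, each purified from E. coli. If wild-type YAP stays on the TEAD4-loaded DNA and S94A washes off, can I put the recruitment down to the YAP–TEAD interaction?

My first thought is that S94A can mislead. In MCF-10A cells it weakens YAP's association with serum response factor (SRF) as well as preventing TEAD binding. It fails to induce IL6 and mammospheres, whereas depleting TEAD under wild-type YAP increases both. For a new cellular phenotype, I would therefore want a TEAD knockdown before naming the partner.

That difficulty needs another partner to be available, though. My proteins come purified from bacteria, and the tubes will hold only YAP, TEAD4, DNA, beads and buffer. There is no SRF and no nuclear extract. Whatever else the mutation disrupts in a cell, TEAD4 is the only protein partner it can lose here. The ordinary mutant comparison answers my question.

1. I will check the three preparations on a stained gel and match the concentrations of the two YAP proteins.
2. I will coat the beads with the promoter fragment, wash away free DNA and divide them equally.
3. I will load some portions with TEAD4 and give the others buffer alone. Those without TEAD4 will show any YAP that sticks to the beads or DNA.
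4. I will add wild-type YAP or S94A to each kind of bead, saving a sample of each input.
5. I will incubate and wash all the tubes identically, then elute the bound protein.
6. I will blot for YAP and TEAD4, checking that the loaded beads retained similar amounts of TEAD4.
7. I will repeat the assay and compare retained YAP, relative to input, after subtracting the background without TEAD4.

If wild-type YAP is retained only when TEAD4 is present, and S94A stays near background, I will conclude that binding to TEAD4 recruits YAP to this DNA in the purified system. No depletion experiment is needed for that statement, so I will prepare the beads and go ahead.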